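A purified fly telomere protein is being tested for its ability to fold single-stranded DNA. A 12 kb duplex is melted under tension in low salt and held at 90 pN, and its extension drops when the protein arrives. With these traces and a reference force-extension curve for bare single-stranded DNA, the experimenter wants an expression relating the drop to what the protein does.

Nothing here removed the complementary strand. Let x(F) be one strand's extension per nucleotide. With the complement slack, N nucleotides span Nx(F). If protein couples the strands, equal extensions imply equal tensions, F/2, so they span Nx(F/2). The drop without any folding is therefore

N[x(F) − x(F/2)] ≈ 12,000 × (0.61 − 0.56) = 600 nm.

Partial coupling gives less. Compare the observed drop with this figure, remembering that agreement only suggests coupling. Then digest away the complement and repeat at matched force, buffer and occupancy. Infer folding only from that true single strand.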